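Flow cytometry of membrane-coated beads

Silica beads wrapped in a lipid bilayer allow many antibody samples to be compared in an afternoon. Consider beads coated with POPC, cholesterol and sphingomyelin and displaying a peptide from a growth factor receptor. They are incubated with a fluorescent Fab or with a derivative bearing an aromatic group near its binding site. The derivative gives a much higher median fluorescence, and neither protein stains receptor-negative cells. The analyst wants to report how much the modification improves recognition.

The brighter beads do not yet demonstrate better recognition. An aromatic conjugate can attach directly to an exposed bilayer, particularly one rich in cholesterol or phosphatidylethanolamine, whose small headgroups probably leave hydrophobic sites uncovered. Clean negative cells cannot exclude this, because cells have a glycocalyx that probably shields their lipids.

Give the beads a substitute coat. Prepare peptide-free bilayers containing 0 to 5 mol% DSPE-PEG2000, holding the other lipids in their original proportions. Incubate each with the derivative at the assay concentration and record the median fluorescence of single beads. Adopt the lowest PEG content at which it matches the unmodified Fab's background, allowing for differences in dye labeling. About 3 mol% is a sensible first guess.

At that content, compare both proteins on beads with no peptide, intact peptide, and peptide whose critical residues are replaced by alanine. Report an improvement only if signal requires the intact epitope, and confirm it on cells with and without receptor. The suggested amount rests on limited evidence from vesicles, so let the bead titration decide.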